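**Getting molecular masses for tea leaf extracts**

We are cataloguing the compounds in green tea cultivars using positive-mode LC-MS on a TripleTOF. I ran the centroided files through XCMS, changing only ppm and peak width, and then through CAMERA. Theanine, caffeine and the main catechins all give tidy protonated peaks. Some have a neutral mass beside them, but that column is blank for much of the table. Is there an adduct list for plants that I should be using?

**Best answer:** Before extending the adduct list, check whether the adducts reached your table. CAMERA needs a pair of related ions, and no rule can match a peak that was never picked.

You left centWave's prefilter at `c(3, 100)`, so a trace survives only if three scans reach 100. Centroided TripleTOF intensities can be small enough that this removes most companion ions, even though the protonated peaks look fine.

Open the raw spectra for known tea compounds, including faint ones and early eluters such as theanine, and note which adducts and fragments co-elute. Reprocess with `prefilter = c(0, 0)`, `noise = 0` and `snthresh = 6`, expecting a longer run and a much bigger table. Lowering `snthresh` alone fails because the prefilter comes first.

Next, use `groupFWHM`, and loosen or omit `groupCorr` if it separates your confirmed pairs. Compare the old and new runs by companions retained and correct masses, since the benefit is not established for tea. Edit the adduct rules if a companion is detected and correctly grouped but still unrecognized.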